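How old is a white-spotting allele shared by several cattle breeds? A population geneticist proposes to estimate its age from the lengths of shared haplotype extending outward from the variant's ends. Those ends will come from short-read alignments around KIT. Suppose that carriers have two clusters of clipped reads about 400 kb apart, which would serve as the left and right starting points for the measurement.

The age depends on haplotype lengths, which depend on the true ends. Reads come from the animal's DNA, but align only to what the reference contains. At cattle KIT, one missing segment can therefore yield clipping both at its origin and at a distant, intact site. Both clusters require the allele, so both follow genotype, and only continuous sequence distinguishes them.

Hence, amplify across both sites in contrasting homozygotes and sequence the products with long reads. Add the recovered segment to the reference and remap, expecting both clusters to largely clear. Measure the haplotypes from the sequenced junctions.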